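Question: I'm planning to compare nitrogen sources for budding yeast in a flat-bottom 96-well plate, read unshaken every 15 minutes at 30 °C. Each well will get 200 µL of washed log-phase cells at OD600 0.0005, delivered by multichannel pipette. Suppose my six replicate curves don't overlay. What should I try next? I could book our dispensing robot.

Best answer: Before booking it, consider that you are scattering a few founders over a surface, letting them multiply where they land, and looking at only part of that surface. Under those circumstances, equal populations can give unequal signals, because each has its own arrangement of clusters and gaps.

At 0.0005, your yeast will form isolated microcolonies, and the OD will depend on which lie under the beam. A robot can equalise volumes, but it can't control where cells land. You would still have the scatter, and modest differences between nitrogen sources could vanish in it.

What makes static wells agree is an unbroken lawn. Raise the starting OD600 to about 0.01, based on a cuvette reading, and stay at 200 µL. Since readers differ, try a few densities on either side, four or more wells apiece, and keep the thinnest whose curves coincide and whose floor is evenly covered. Don't just switch on shaking, as simple agitation can clump the cells. Look underneath after a day, including at wells that grew on the poorer nitrogen sources. If you see distinct dots, add more cells.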